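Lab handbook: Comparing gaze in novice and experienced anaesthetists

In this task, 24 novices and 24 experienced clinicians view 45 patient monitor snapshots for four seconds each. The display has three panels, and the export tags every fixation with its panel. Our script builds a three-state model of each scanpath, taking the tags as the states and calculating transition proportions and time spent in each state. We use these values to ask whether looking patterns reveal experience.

A scanpath model's parameters are only as repeatable as the procedure that estimates them. Where hidden states are inferred from a random initialization, refitting can change significance, and permuting labels on one set of fits cannot expose that. Such analyses must be repeated across seeds. Here, the panel tags supply the states, and the parameters follow by arithmetic. There is no initialization to vary, so follow the standard procedure once.

1. Calculate the parameters with the panels in a fixed order and one rule for unvisited panels. This makes each feature mean the same thing for everyone.

2. Begin with the first principal component, adding others only through nested cross-validation. Forty-eight scanpaths per snapshot cannot support many features.

3. Cross-validate a linear discriminant classifier for each snapshot, then average the accuracies. Estimate scaling, components and classifier weights within the training data, and never scale the groups separately, because that lets labels leak into the features.

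4. Permute experience labels among clinicians 2,000 times, repeating step 3 each time. A clinician keeps one label across all snapshots, because trials from one person are related.

5. Check that permuted accuracy averages close to 50%, as it should with two equal groups. Investigate a clearly higher figure for leakage before continuing.

6. Calculate p = (1 + b)/(1 + B), where B is the number of permutations and b is the number that match or beat the observed average. The added ones count the real labelling as a possible arrangement.

7. Record mean accuracy, median accuracy, empirical chance and p. Test the median against its own permutation distribution, since skew can move its chance level.

8. Compare fixation counts and durations too, because experience may affect gaze in ways that this classifier misses.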